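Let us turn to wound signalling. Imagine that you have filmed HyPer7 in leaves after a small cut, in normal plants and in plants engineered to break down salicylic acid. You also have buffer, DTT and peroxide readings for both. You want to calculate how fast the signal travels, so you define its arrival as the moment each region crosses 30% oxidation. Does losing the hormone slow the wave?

Your speeds depend on where you put zero. In plants short of salicylic acid, DTT can actually oxidise this sensor. Call that zero, and your threshold rises, so the wave seems late. First, then, ask whether DTT reads below buffer in each genotype. If it doesn't, take your floor from ascorbate peroxidase targeted to the sensor's compartment, with no DTT, after showing that it lowers the ratio against a control. Failing that, give both genotypes an openly wild-type-referenced scale, or use ratios relative to wild-type buffer if their maxima differ. Only then time the crossings.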